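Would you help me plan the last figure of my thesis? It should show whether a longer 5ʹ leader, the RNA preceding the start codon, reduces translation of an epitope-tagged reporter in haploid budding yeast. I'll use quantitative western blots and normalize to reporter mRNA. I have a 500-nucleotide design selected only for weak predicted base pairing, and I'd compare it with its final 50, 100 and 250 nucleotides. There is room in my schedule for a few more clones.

Replace that design before cloning. For one reporter in a laboratory budding yeast background, such nested leaders produce an approximately eightfold translation loss between 50 and 500 nucleotides. Removing known repressive cytosine-rich motifs and holding the cap end fixed shrinks the loss to around twofold. Your tagged protein need not reproduce those values, but your figure risks exaggerating what length does.

Minimize pairing with those motifs and upstream start codons forbidden, including across junctions. Begin every leader with the same 50 nucleotides, extend toward an unchanged start codon context, and check folding in each complete transcript. Track composition as well, particularly adenine-rich tracts, which can raise translation slightly.

Spend your first spare clone on an unrelated, motif-free 500-nucleotide leader that keeps only those two fixed ends. Blot it beside your other long construct and compare protein per mRNA. A mismatch means sequence contributes, so redesign and compare again. With a match, use the remaining clones to vary shared biases at 500 nucleotides. If output stays level, attribute the decline to length and show those controls in the figure.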